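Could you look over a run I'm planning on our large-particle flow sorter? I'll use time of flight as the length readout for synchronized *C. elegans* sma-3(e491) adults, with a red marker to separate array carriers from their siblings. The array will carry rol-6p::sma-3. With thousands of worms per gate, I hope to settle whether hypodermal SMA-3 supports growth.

Your whole conclusion hangs on one rol-6 construct. It can leave sma-3 mutants short despite enhancing rescue alongside pharyngeal drivers, and counting more worms won't fix that. Lead with elt-3p::gfp::sma-3, whose partial rescue is known in wk30. Driver performance differs among labs, so put several healthy lines of each through the sorter together, including native-promoter controls. If rol-6 lengthens the worms, carry on with it. If it doesn't, compare myo-2p::sma-3 plus marg-1p::sma-3 with and without it before ruling against the hypodermis.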